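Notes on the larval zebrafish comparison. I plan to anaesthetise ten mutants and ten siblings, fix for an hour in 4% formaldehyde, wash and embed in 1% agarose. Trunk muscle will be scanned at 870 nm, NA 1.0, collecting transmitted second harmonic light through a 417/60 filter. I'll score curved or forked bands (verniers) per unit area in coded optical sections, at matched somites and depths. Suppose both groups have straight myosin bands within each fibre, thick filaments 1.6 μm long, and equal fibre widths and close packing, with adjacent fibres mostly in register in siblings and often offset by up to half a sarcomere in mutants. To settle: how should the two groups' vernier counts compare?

Imagine the mutants score much higher, you report deformed myosin bands, and that proves wrong despite the coding and matched depths. The step those controls cannot see is image formation. Second harmonic light is coherent, so fields from everything within the focus add with their phases before you detect an intensity. The image is therefore not simply a blurred map of myosin.

The two halves of a thick filament have opposite polarity and generate fields of opposite sign. Where neighbouring fibres are in register, their patterns match and the bands continue straight across the boundary. Where they are staggered, a focus straddling both samples different parts of each sarcomere. The fields reinforce at some positions and cancel at others, shifting the bright bands and joining them into curves or forks.

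For this to matter, both fibres must fit within the focus and their offset must be an appreciable part of a filament's length. At 870 nm and NA 1.0, the focus is roughly 0.4 μm wide and 1.5 μm deep, so it readily spans closely packed boundaries, especially those running obliquely through the section. Offsets of up to roughly 1 μm are comparable to the 0.8 μm half-filament. Both conditions are met, and much more often in the mutants. Fixation could also distort bands, but identical handling gives little reason to expect a difference between groups from that.

You should expect more verniers per unit area in the mutants, concentrated at fibre boundaries, even though every band is straight. The size of the excess depends on the offsets and boundary geometry. It would reflect misregistration between fibres and should not be reported as bent or branched myosin. To confirm this, image fluorescently labelled myosin and a membrane marker in the same sections. Fluorescence adds incoherently, so it should show straight, offset bands where the second harmonic shows verniers.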